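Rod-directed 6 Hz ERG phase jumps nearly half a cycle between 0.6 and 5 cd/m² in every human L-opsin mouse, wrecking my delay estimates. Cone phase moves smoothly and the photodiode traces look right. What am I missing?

My best bet is that you're crossing from a true rod response to a cone-like response of opposite sign. In these mice, rod-directed stimuli above roughly 2 cd/m² can give an inverted response nearly as large as the cone-directed one. Rods may be driving cones through horizontal cells, but that is unproven and the inversion may not appear in every setup. Check whether your rod- and cone-directed phases at 5 cd/m² stay half a cycle apart across frequencies.

Plot amplitude and phase together in the complex plane. An amplitude dip at the jump, with the points passing near the origin, indicates two signals cancelling.

A silencing error can also take over as rod responses shrink. Correct photodiode traces don't exclude this, because silence depends on the assumed spectral sensitivities, and the cone-directed response would barely notice the same error. Check that your calculation uses the human L pigment, mouse ocular transmission and consistent quantal or energy units, and includes native M pigment for any heterozygous females. Then, at 5 cd/m², add a few percent of L-cone contrast in steps either side of nominal silence. If a small adjustment nulls and reverses the response, leakage is likely, whereas a large one could be cancelling a real signal. Confirm the setting on a rod-saturating background, though a response there doesn't by itself prove leakage.

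Another candidate is interference between slow signals through rod bipolar cells and faster ones through rod-cone coupling, and the balance of photoreceptor, ON and OFF contributions also shifts with luminance. But half a cycle at 6 Hz is 83 ms, a lot for a delay difference alone, and gap junctions preserve polarity.

Whatever the cause, don't unwrap across the jump or convert it to a delay. Record several closely spaced frequencies at each luminance, say 4, 6, 8, 10 and 12 Hz, and divide the phase slope in degrees per hertz by 360 to get the apparent delay in seconds. A pure inversion changes the intercept and leaves that slope alone. Drop points near the noise floor, and if the jump persists, report rod delays only at 0.6 cd/m² and below, with the inverted responses shown separately.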